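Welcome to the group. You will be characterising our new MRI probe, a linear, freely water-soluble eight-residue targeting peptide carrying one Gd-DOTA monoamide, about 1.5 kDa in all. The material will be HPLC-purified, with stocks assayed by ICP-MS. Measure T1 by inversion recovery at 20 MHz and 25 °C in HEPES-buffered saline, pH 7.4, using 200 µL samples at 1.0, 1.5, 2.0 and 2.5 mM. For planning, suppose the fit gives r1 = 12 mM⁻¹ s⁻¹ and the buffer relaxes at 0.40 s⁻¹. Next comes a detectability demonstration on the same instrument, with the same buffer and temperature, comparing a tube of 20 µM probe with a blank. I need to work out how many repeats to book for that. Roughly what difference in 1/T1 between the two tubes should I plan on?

Straight multiplication gives 12 × 0.020 = 0.24 s⁻¹, but that assumes the probe behaves at 20 µM as it does in reference tubes 50 to 125 times more concentrated. Field, temperature and buffer all match, and ICP-MS makes a large concentration error unlikely. Small oxygen or temperature differences between the probe tube and blank would typically move the rate by only a hundredth or so per second, so they would add scatter without changing the plan.

What bothers me is the 12 itself. Gd-DOTA typically gives about 4 mM⁻¹ s⁻¹ under these conditions. A monoamide has one bound water that exchanges rather slowly, and on a flexible 1.5 kDa peptide I would expect roughly 6 to 8. Could free gadolinium make up the difference? Hardly, since it would have to be a major fraction of an HPLC-purified, very stable chelate. There is also no protein in the buffer to bind the probe and slow its tumbling.

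That leaves an unusually rigid or well-hydrated monomer, or peptides associating with each other at millimolar concentration. Being freely soluble does not exclude small soluble clusters. Nor would a straight calibration line, because if association is largely complete by 1 mM, all four points report on the same slowly tumbling material. Those clusters could fall apart at 20 µM, taking the extra relaxivity with them. I cannot establish that from these numbers, but it is a serious enough risk that I would not book time on the strength of 12.

Taking a typical monomer value of 7 as an assumption, plan on a difference of about 0.14 s⁻¹, or 0.54 against 0.40 s⁻¹. Repeats scale with the inverse square of the difference, so that means about three times as many as 0.24 would suggest. I am moderately confident in that lower figure. Before fixing the booking, dilute one stock to 200, 50 and 20 µM and see whether the buffer-subtracted rate per millimolar falls. If it stays at 12, you can release the extra time.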